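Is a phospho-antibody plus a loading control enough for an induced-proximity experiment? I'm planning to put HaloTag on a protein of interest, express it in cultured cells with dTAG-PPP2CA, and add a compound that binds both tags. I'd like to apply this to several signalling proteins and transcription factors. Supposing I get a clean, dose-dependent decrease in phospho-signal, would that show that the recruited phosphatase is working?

No, because you would get the same curve if the compound reduced the amount of your protein. A housekeeping control tells you how much lysate is in the lane, but not how much target that lysate contains.

Bridges of this kind can cause such loss. With TFEB-Halo and dTAG-PPP2CA in U2OS cells, HDPIC and PhosTAC7 both reduce the TFEB band as you raise the dose, and neither makes it run faster as dephosphorylated TFEB does. HDPIC causes the loss even when the phosphatase is inactive.

If TFEB is one of your transcription factors, use bromoTAG and dTAG with the non-covalent bridge BDPIC. Two hours at 100 nM works with TFEB-dTAG and bromoTAG-PPP2CA.

It isn't established how far the depletion carries over to other fusions or cell types, and PhosTAC7 appears to work on other Halo targets when recruiting the phosphatase's scaffold subunit. So check each of your remaining pairings like this:

1. Take cells expressing the tagged target with no tagged phosphatase. Treat them with vehicle or your highest intended dose for the full intended time.

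2. Run the samples on one blot and compare total target against a loading control, counting every band and any smear. A decrease shows depletion that does not depend on recruiting the phosphatase.

3. Set up the recruitment experiment with four conditions: vehicle and compound in cells with active tagged PPP2CA, and vehicle and compound in cells with its inactive H118Q mutant.

4. Measure phospho-target and total target in every sample, and divide the first by the second. This is the essential addition to your plan. It can also pick up changes at sites that have no effect on migration.

5. Accept a lower ratio or a mobility shift as the tagged enzyme's work only when it needs both compound and activity.

Wherever the target stays intact and step 5 is satisfied, carry on with Halo.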